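Dear student,

A neuron's cell body brightens as calcium rises. Blocking internal stores abolishes the glow, while blocking entry channels does nothing. Both results say "stores", yet calcium can be entering unseen, probably along the branches. Because both drugs were judged in the same place, it takes a different measurement, total calcium uptake, to expose the omission.

Two results are worth little more than one when a single limitation governs both. That brings me to your plan.

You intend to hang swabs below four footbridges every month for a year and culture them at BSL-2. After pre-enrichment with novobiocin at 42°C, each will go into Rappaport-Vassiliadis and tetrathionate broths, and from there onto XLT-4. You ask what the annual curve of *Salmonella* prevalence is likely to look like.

Your two views of each swab pass through much the same window, and whatever lies outside it will be missing twice. The broths correspond to the drugs, and the cells able to grow in them to the cell body. I expect your curve to run low, and it may have troughs lasting months that reflect poor recovery. Possibly water-stressed cells cannot tolerate the broths, although that is untested. The evidence is narrow, but one positive in seven, or considerably more, could be lost.

Your equivalent of the uptake measurement is a direct plate, since *Salmonella* missed by both broths can still grow from the pre-enrichment. From the first month, streak it onto XLT-4 whenever you inoculate the broths. Incubate at 37°C, inspect at 24 and 48 hours, and confirm suspects by agglutination. Accept a positive from any route, and draw the curve with and without the direct-only positives before calling any trough seasonal.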